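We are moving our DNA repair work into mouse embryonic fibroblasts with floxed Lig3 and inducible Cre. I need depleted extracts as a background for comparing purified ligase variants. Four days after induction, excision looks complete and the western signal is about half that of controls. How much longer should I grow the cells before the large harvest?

Most people would keep blotting until the lane was empty, but that could leave you harvesting dying cells. In chicken DT40 cells, extract ligation collapses two to three days after LIG3 deletion, and the band persists even when apoptosis begins around day 4. That evidence comes from one system and antibody, with mixed results elsewhere, so test your fibroblasts directly.

Run a small daily series measuring activity, band intensity, and apoptosis. For activity, combine 0.5 to 2 µg of whole-cell extract with 50 ng of plasmid cut to leave cohesive ends. Incubate in ATP and magnesium buffer for one hour at 25°C, deproteinize, and run a gel. Calibrate the fraction ligated against dilutions of uninduced extract.

You must also establish specificity. DT40 extracts mainly report LIG3, although LIG1 and LIG4 work in the intact cells. Check yours with extracts deficient in those ligases, particularly if your conditions favor LIG4.

Scale up on the earliest healthy day with minimal joining, band or no band, provided purified wild-type LIG3 restores the reaction.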